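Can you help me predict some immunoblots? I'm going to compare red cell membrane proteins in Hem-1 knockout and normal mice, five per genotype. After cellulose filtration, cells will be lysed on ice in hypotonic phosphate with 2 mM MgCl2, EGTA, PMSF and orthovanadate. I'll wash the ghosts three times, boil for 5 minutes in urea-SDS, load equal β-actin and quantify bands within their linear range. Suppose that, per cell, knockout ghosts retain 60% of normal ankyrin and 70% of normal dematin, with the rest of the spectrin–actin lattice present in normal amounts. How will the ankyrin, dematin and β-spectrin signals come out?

Each band reports antibody binding to the protein recovered in the ghosts, so with equal actin loading I am really measuring protein per unit of actin. Hem-1 regulates actin assembly, which makes me question that denominator. Knockout ghosts would need about 40% less actin to hide the ankyrin loss, or 30% less to hide the dematin loss. But your supposition keeps lattice actin normal, washing removes soluble actin, and cellulose removes most actin-rich leukocytes and platelets. Equal actin should therefore mean about equal numbers of ghosts.

Could I see weak bands if nothing were missing in the cells? Ankyrin is readily proteolysed, but cold lysis, EGTA against calpain and PMSF make a selective 40% loss during preparation unlikely. Without a real deficit, I would expect all three ratios to sit near one.

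So I predict knockout ankyrin at about 60% of normal, dematin at about 70% with its isoform bands summed, and β-spectrin at about 100%. Actin will match by design, and the unchanged β-spectrin will support its use as the loading standard.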